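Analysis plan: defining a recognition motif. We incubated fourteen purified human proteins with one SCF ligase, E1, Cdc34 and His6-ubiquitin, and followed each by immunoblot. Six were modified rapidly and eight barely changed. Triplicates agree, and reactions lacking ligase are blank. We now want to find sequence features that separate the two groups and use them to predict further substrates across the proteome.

A motif fitted to these groups could wrongly treat good substrates as negatives and carry that error into every prediction. His6 on ubiquitin can strongly suppress modification of one protein while sparing another handled by the same ligase. Triplicates would simply reproduce the bias, so we will settle the labels first.

1. Retain the six ligase-dependent positives as substrates in vitro.
2. Assay the eight weak proteins and one strong protein with untagged and His6-ubiquitin in parallel, matching ubiquitin concentration and all other conditions.
3. Quantify the unmodified band, U, on unsaturated substrate blots, and calculate conversion as 1 − U(t)/U(0).
4. If weak proteins improve selectively, discard the original grouping. If everything improves similarly, suspect a general tag or stock defect.
5. Assign final groups from initial ligase-dependent rates with untagged ubiquitin for all fourteen. Check E2 choice, folding, binding and priming modifications before accepting a negative.

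Motif fitting follows these steps. Evidence for the tag effect is narrow and qualitative, so we cannot predict how many labels will change, if any.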